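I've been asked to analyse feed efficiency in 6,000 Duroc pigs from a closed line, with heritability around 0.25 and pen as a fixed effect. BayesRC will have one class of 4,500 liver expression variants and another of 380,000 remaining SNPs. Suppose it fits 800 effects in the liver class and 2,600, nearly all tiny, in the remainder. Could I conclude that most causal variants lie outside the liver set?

I would be comparing head counts from two very unequal pools whose members carry overlapping information. A strong signal can often be traced to its source, but a feeble one fits almost as well on any correlated neighbour, and the bigger pool supplies most of the neighbours.

A closed line should have long haplotypes, so each liver variant probably has many proxies among the 380,000. If those take its effect, the liver share shrinks, and I could dismiss a list that was actually complete. A sensible total wouldn't reassure me, because the total can be right while the split is wrong.

How much would move? I can't reason that out. With 4,000 simulated causal variants in cattle, all annotated, the outside count can be a couple of hundred or as high as 3,000, and why it varies so much is unknown. Neither figure is a correction for pigs. My 2,600 could be leaked effects, real loci or a mixture.

I'll therefore simulate traits on these 6,000 genotypes at heritability 0.25, with the classes unchanged. I'll place none of the causal variants outside the liver set, then perhaps a quarter, half and three quarters, and refit replicates. I'll report every scenario that reproduces the counts by class and component. If the first does, I'll write that the counts establish neither an outside contribution nor complete capture.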